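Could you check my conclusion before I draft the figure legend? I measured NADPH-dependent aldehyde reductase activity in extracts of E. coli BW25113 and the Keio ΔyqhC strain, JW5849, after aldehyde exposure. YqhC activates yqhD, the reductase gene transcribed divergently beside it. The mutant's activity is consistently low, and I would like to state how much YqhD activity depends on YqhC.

That strain cannot tell you, because its deletion also removes the start of yqhD. It would lack the enzyme even if YqhC played no part, and every replicate would agree. Label your current data as a combined disruption.

First, see the damage for yourself. Find the construction primers' homology arms in the BW25113 genome and compare the interval between them with the current annotation on both strands. All of that DNA is gone, and excising the cassette will not return it.

Next, make a narrower deletion inside yqhC, sparing yqhD and the intergenic region, and sequence both junctions. Assay it beside the parent, a yqhD knockout, a knockout of the co-regulated dkgA, and an unrelated knockout carrying the same cassette.

Estimate the dependent fraction as (parent − new ΔyqhC) / (parent − ΔyqhD). This assumes that other reductases contribute equally throughout. If they may not, measure the new strain's background with a double mutant.

Finally, supply yqhC alone on a plasmid. It should rescue the rebuilt strain, but it cannot repair JW5849.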